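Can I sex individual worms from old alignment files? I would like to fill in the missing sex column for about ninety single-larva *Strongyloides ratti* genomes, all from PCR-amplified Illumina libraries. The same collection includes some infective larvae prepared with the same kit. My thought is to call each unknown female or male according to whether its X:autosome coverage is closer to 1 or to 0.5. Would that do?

Start by measuring that ratio in your infective larvae, which are certainly female, and in stage-matched females if available. In libraries like yours, XX infective larvae come out at about 0.7, which your rule would call male. Support for that exact number is limited and it isn't the same story in every lab, so use your own average, b.

If b is about 1, keep your rule. If it is lower, males should sit near b/2, assuming they share the bias, so provisionally assign each worm to whichever is closer, b or b/2.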